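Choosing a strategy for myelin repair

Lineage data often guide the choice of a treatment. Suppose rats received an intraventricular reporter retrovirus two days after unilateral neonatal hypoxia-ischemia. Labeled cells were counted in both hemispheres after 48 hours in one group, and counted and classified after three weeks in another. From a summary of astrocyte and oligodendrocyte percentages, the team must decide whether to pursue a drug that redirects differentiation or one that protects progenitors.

Restore the totals before choosing. The injured hemisphere is likely to hold fewer labeled cells, probably because dividing progenitors died before the vector could infect them. Expansion of the small, resistant stem cell population need not offset that loss. Astrocytes can therefore gain share without gaining a single cell.

Let R be the injured labeled count divided by the contralateral count in the region and at the age used for classification. For each fate, multiply R by the injured percentage divided by the contralateral percentage. This gives the ratio of absolute numbers. A tripled astrocyte share with an R of one third, for example, represents no additional labeled astrocytes and gives little support for redirecting differentiation.

Then compare early and late R. A deficit already present at 48 hours points toward early protection, and a deepening deficit toward supporting survival or expansion. An absolute astrocyte gain with oligodendrocyte loss makes redirection worth testing, although selective survival of founders remains possible. Because the underlying evidence is narrow, check cell division at injection and subsequent apoptosis before committing to either drug.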